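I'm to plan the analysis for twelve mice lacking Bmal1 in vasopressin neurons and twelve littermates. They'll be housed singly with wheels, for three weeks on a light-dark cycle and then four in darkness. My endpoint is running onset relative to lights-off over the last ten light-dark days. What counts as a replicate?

I'll be viewing a weakened clock through one output, and whether a fragile rhythm survives can depend on how and when it's measured. These mutants usually stay weakly rhythmic under motion sensors, yet most can lose their wheel rhythm after 10–20 days of darkness. The cause is unknown and labs disagree, so anyone studying persistence should check their own colony.

Could that loss cost me animals? Only if I needed onsets from the dark weeks. Mine will all be recorded before darkness begins, and nothing afterwards can change them.

So I'll analyse as usual. Days within a mouse aren't independent, so I'll average each animal's ten onsets and compare genotypes with twelve replicates apiece.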